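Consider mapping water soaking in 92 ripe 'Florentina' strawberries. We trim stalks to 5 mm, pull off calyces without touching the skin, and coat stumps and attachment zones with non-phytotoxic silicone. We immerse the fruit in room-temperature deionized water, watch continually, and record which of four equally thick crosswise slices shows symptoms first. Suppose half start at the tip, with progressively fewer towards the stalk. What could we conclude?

My first thought is whether the preparation could decide where symptoms begin. Pulling off a calyx might tear nearby skin, and an imperfect seal could let water in. But that would favour the stalk end, where the fewest symptoms start. The silicone could instead protect that end by covering susceptible skin, yet it covers only part of one slice. It could lower that slice's count somewhat, but it can't explain why the tip beats both uncoated middle slices.

Next I wonder whether equally thick slices offer equal opportunities for a first lesion. They needn't have equal skin areas, so a quarter of the fruit, or 23 per slice, is only a rough chance expectation. To explain 46 first appearances by area alone, though, the tip would need about half the berry's skin. On a tapering strawberry it generally has less than a quarter. Correcting for area would therefore strengthen the pattern.

I also consider whether symptoms are simply easier to see at the tip. To produce this gradient, patches on the broad flanks would have to be overlooked in many fruit until a later one appeared at the tip. With continual observation of ripe berries, I would expect that to swap a few close calls, far short of doubling the tip's share.

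I would conclude that, in ripe 'Florentina' strawberries immersed this way, visible water soaking starts preferentially at the tip, and the likelihood of starting declines towards the stalk. It isn't exclusively a tip disorder, since half the fruit start elsewhere. The tip usually ripens first, so higher sugar concentration, weaker cells or more cuticular microcracks are plausible explanations, but the map doesn't distinguish among them. For that I would compare osmotic potential and microcracking along the fruit.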